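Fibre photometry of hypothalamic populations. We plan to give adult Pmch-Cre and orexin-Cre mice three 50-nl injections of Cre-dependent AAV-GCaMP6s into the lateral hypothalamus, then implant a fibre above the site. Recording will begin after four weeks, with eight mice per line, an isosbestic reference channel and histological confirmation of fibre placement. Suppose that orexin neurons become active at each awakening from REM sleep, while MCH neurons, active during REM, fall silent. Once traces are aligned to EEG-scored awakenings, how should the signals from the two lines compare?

The two signals should move in opposite directions. In orexin-Cre mice, fluorescence should be low during REM sleep and rise at awakening. In Pmch-Cre mice, it should be elevated during REM and fall towards baseline as the animal wakes.

GCaMP6s reports calcium entry associated with firing, so the orexin rise should appear within roughly a second of the increase in activity. The MCH decline will probably look more gradual, taking several seconds or longer, because calcium must clear and the indicator releases it slowly. A lag between the traces therefore need not mean that one population switches first.

Because these cells are intermingled, expression without Cre could in principle mix their signals. With a properly made Cre-dependent vector at an ordinary titre, however, such expression is usually sparse and faint compared with that in recombined cells. To erase or reverse the contrast, it would have to rival the fluorescence change of the whole targeted population, and nothing here suggests that. A small background common to both lines would not produce opposite responses.

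Four weeks is sufficient for expression, and the isosbestic channel helps correct movement artefacts at waking. Normalise each trace, average awakenings within each mouse, and then compare the eight mice per line. The averages should show an orexin rise and an MCH fall around the scored transition.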